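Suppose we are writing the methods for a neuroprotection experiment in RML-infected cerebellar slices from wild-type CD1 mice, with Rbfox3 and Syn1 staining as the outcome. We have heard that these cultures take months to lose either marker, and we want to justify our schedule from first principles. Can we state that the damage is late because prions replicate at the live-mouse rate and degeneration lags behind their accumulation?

You can give that as the probable explanation, but not as an established cause. The schedule follows from the timing itself.

Begin with accumulation. RML multiplies about tenfold every 12 days in these slices, close to its rate in live mice. During growth, the load after t days is roughly the starting load multiplied by 10^(t/12). It levels off near day 77.

Next consider the stain. Rbfox3 and Syn1 fall detectably below age-matched controls only around day 140, some nine weeks later. Degeneration trailing the plateau is the best account of that interval, though day 140 might instead be when a gradual decline becomes measurable or when old cultures turn vulnerable.

Now define protection. Let U be the stained area in the granule layer of slices given uninfected homogenate, I the area in untreated infected slices, and T the area in treated infected slices, all at the same age. The loss available to prevent is U − I, and the fraction prevented is (T − I)/(U − I). At six to twelve weeks, the denominator is indistinguishable from zero, so even a perfect drug cannot show protection. Glia offer no earlier substitute, as Iba1 rises after the neuronal markers fall and Gfap does not respond.

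You therefore need to locate a date when U clearly exceeds I and rescue can be seen. Titrate your inoculum, since these timings belong to a nominal and uncertain 1.3 × 10^5 SD50 per slice. Pilot all three groups in two preparations, using a known anti-prion compound as the treatment. Stain on days 84, 112, 140 and 168, concentrating replicates on the final two dates, and keep a backup batch.

Write that loss emerges around day 140, "most likely because replication proceeds at about the live-mouse rate and degeneration follows the plateau by weeks". Then specify days 140–168, with day 168 primary, as the window your pilot will test.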